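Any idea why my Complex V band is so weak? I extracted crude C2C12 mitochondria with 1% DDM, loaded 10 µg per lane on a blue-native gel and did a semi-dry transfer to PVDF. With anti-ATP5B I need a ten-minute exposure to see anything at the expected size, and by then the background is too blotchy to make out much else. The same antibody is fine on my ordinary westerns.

My best bet is Coomassie on the membrane. It competes with protein for PVDF and interferes with detection, which would explain both the weak band and the blotches. If you aren't already doing so, swap the dark cathode buffer (0.02% G-250) for light (0.002%) a third of the way through the run. After transfer, fix in 8% acetic acid for 15 minutes, air-dry, and rinse in methanol until most of the blue has gone. Then wash in TBST and block for an hour in 5% milk.

Next is poor transfer, since a complex of 600 kDa or more leaves the gel slowly. Soak the gel for 15 minutes in transfer buffer with 0.1% SDS, then wet-transfer overnight at 30 V in the cold, with no more than 10% methanol. The SDS also helps with a third possibility, that your antibody's epitope is buried in the folded enzyme. Working on ordinary westerns doesn't rule that out.

Your load is also modest for crude mitochondria, which carry plenty of other protein, so try 10, 20 and 40 µg side by side. The 1% DDM is reasonable, but the ratio matters, so aim for about 2 g per gram of protein, or 20 µl per 100 µg of mitochondria.

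The quickest way to separate these is to Coomassie-stain the transferred gel alongside a duplicate lane cut off beforehand. Strong bands left behind mean poor transfer, while faint bands in the untransferred lane point to loading or extraction. In that case, compare equal fractions of the DDM supernatant and pellet on an SDS western. If the bands were there and left the gel, the trouble is binding or detection. Should destaining and SDS fail to help, switch to an antibody validated on native blots, such as a suitable ATP5A monoclonal. If a cleaner blot reveals free F1 near 400 kDa, try the same extract without dye on high-resolution clear-native PAGE, since Coomassie can sometimes split part of Complex V into F1 and Fo.

If you still have the membrane, try a methanol rinse, reblock it and reprobe in a generous volume. That may rescue it without another prep.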